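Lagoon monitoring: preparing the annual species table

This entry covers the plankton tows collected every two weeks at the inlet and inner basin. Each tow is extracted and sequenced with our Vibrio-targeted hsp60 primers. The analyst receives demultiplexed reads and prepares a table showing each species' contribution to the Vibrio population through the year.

1. **Mark raw *V. vulnificus* and *V. cholerae* shares as likely too high.** Allow for roughly twofold inflation at 20–25% of reads, and less when efficiently amplified species dominate. Both have hsp60 on each chromosome, although primer affinity may also contribute.
2. **Match reads to amplicon-length genomic references, adding both labeled copies together.** Start with a 90% identity cutoff, because other genera also amplify.
3. **Extract and sequence even and uneven mixtures of counted cells.** Copy number cannot explain all the distortion, so halving is no substitute.
4. **Record e = read share / cell share from the even mixture.** This captures each species' yield across our workflow.
5. **Tabulate p_i = (r_i/e_i) / Σ(r_j/e_j), where r is read share.** This estimates cell share. Give intervals over plausible efficiencies for unmeasured species.
6. **Verify that the uneven mixtures are recovered.** The guidance in step 1 has a slim basis, and another protocol could reverse it. Replicate tows would simply repeat the error.
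7. **Include total Vibrio by qPCR.** Tows with few vibrios provide few usable reads.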